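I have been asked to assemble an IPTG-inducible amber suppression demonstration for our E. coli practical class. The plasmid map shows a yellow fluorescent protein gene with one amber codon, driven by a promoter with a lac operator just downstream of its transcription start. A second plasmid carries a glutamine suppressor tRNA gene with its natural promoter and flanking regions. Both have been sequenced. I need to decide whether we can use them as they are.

The usual approach leaves 5′ processing to RNase P, which can fail when a transcribed operator is attached to the tRNA. In that arrangement I would add a hammerhead ribozyme to cut immediately before the tRNA's first nucleotide. Here, though, the operator ends up on the reporter's mRNA. The tRNA is transcribed separately in its natural context, so ordinary processing should serve.

I will use both plasmids unchanged and read fluorescence per optical density with and without IPTG, including cells without the suppressor to measure background readthrough.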